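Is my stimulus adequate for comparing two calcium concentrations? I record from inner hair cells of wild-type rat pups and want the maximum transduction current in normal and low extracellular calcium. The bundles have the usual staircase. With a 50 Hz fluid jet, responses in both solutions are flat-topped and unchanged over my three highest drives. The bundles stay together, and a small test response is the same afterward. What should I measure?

Keep your sinusoid and take the mean peak-to-peak current on the plateau as the maximum in each solution.

A plateau becomes suspect when bundles have extra, thickened or crowded rows. The jet may then understimulate some rows and separate them if you push harder, so it helps to compare safe bursts before and after an excitatory offset. You describe normal staircases that reach flat peaks, remain cohesive and respond just as well afterward. That is safe saturation, and you have no need for an offset.

Use the lowest drive that clearly saturates in each solution, and average several cycles. Measure from the level where the channels are closed to the excitatory peak. Low calcium raises the resting open probability, so measuring from the holding current would omit a different fraction in each condition.

Make sure the jet pipette contains the solution being tested, since its contents flow over the bundle. Keep holding potential and cochlear location consistent, monitor series resistance, and retain your final small stimulus as a check for damage.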